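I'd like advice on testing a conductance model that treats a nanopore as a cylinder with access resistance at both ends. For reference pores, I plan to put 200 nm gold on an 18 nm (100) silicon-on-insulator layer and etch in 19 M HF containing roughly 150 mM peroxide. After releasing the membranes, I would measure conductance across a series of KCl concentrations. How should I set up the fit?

Your fit needs round pores, and that etchant will give you slits. Despite the excess HF, so much peroxide sends the gold sideways, making cuts under 10 nm wide and as much as micrometers long. You would mistake their extra conductance for a failure of the model.

Use fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. The HF stays near 19 M while peroxide falls to about 20 mM, which presumably lets the gold detach as soon as it meets the oxide. Take full HF precautions, since minor skin contact can kill. Tape the backside and etch for 60 seconds, using 20 µL per 5 × 7.5 mm chip.

Next, count pores in SEM fields several micrometers wide by their round, 200–300 nm oxide undercuts. Expect some neighboring tracks, and exclude membranes that have them.

Fit conductance per pore to G = σ/[4L/(πd²) + 1/d], where σ is solution conductivity, L is 18 nm and d should be around 4–5 nm. Start at high salt, and fit only round pores from the low-peroxide bath.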